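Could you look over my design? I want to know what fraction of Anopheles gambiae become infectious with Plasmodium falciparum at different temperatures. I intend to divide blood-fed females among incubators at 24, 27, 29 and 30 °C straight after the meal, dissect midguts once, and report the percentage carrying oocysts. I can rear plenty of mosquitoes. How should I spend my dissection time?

Reporting those percentages as infectiousness could inflate your hottest result severalfold. For at least one laboratory pairing of these species, conversion, the share of surviving oocyst-positive mosquitoes that develop salivary gland sporozoites, is close to complete at moderate temperatures. It drops sharply past 28 °C, reaching about one in seven at a steady 30 °C. That loss comes on top of the lower oocyst prevalence in the heat.

Spend your extra time on glands. Count oocysts when you expect them to peak, then dissect 10–60 mosquitoes per temperature each day for sporozoites until prevalence stops climbing. Use the larger samples at 29 and 30 °C, and add 28 °C.

Fit midgut and gland results together, with gland positives binomial with probability O × C × F(t). O is the chance of oocyst infection, C is conversion, and F(t) is the fraction of converters positive by day t. The fit assumes infection does not alter survival.

Give each temperature its own C, and report O × C as the fraction becoming infectious.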